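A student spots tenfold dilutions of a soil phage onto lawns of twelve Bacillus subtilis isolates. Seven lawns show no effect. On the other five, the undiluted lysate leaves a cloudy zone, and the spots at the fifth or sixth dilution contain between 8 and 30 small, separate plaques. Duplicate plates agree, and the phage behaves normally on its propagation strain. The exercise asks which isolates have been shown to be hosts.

A cloudy zone leaves host status unresolved when it fades on dilution without ever yielding plaques. Such a zone may reflect either non-productive damage or replication that fails to spread through agar, so it calls for measuring titre change in broth. Here, all five cloudy zones give way to separate plaques, which already demonstrate repeated cycles of infection. Score these five isolates as hosts, and calculate each efficiency of plating as the titre on the isolate divided by the titre on the propagation strain. Record the other seven as showing no effect.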